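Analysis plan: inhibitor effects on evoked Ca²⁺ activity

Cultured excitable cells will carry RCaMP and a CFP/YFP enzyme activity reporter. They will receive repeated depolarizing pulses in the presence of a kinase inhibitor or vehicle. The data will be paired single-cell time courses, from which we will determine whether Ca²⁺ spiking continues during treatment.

Conventional scoring treats flat RCaMP as absent spiking, yet H89 flattens RCaMP in KCl-pulsed MIN6 cells that still spike. We will therefore add high-affinity YC-Nano50 from the outset for that combination, and otherwise whenever a drug flattens the trace. It will be co-expressed with RCaMP in parallel cells lacking the spectrally overlapping reporter. These will be pulsed identically with and without inhibitor, and both indicators must respond without it. Reversible, pulse-locked YC-Nano50 rises exceeding buffer-only responses will be reported as continued spiking in those cells, even where RCaMP is flat.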